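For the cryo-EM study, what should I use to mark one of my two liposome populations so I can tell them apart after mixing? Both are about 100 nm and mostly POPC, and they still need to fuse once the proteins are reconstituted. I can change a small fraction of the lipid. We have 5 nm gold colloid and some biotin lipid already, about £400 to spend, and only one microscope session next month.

I'd put 0.5 to 1 mol% biotin lipid in one population and add streptavidin gold after the fusion reaction, just before freezing. That little biotin is unlikely to affect fusion, and the gold arrives too late to interfere. Spend the money on a ready-made 5 or 6 nm conjugate, which should fit your budget. Coating your own colloid is cheaper, but adds optimisation you could do without.

Aim for five to ten particles per marked vesicle, so few go unlabelled by chance. At 1 mM lipid you have roughly 12 nM vesicles, so an equal mixture needs about 30 to 60 nM gold. Incubate for 10 to 15 minutes. The main risk is streptavidin bridging vesicles, which looks like docking, so add the vesicles to the gold with quick mixing and drop towards 0.1% biotin if they cluster. If labelling is poor, wash free streptavidin out of the conjugate and check that your biotin lipid has a spacer.

Gold will tell you that a vesicle contains membrane from the marked population, but won't by itself prove fusion. For that, include a second tag in the other population, such as fluorescein lipid detected with 10 nm anti-fluorescein gold, if the budget stretches. Encapsulation is the alternative when the surface must stay untouched, but at typical stock concentration your colloid would mark only a few percent of vesicles.

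Before the session, run a lipid-mixing assay with and without biotin, and check labelling and clustering by negative stain or, for clustering alone, DLS. Use the reconstituted proteoliposomes, with detergent thoroughly removed so the label doesn't transfer.

Freeze duplicate grids of each population alone with gold, a non-fusing mixture, and the real reaction, plus a gold-free reaction as insurance. Image the single populations briefly first, because they tell you how often you'll misassign a vesicle.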